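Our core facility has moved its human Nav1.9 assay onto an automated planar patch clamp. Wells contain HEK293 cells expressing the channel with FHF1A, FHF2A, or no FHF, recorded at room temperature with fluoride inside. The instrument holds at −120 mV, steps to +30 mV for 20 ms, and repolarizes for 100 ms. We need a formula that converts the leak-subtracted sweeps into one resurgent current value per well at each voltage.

A hasty whole-step maximum could assign resurgence to wells that have none. To see why, write the inward current magnitude as a sum:

I(t) = T(t) + R(t) + S(t).

The tail, T, appears immediately and decays. The FHF-mediated resurgent term, R, peaks near 2 ms and falls with a time constant of about 8 ms at −70 mV. The slow term, S, rises over tens of milliseconds, persists, and requires no FHF. Its voltage dependence suggests window current, although that is an inference.

At 100 ms, essentially only S remains, so a late maximum measures S. At an early time t₁, when T has faded and S is still small, I(t₁) ≈ R(t₁). Subtracting the final current gives R(t₁) − [S(100 ms) − S(t₁)], which falls short by all the intervening growth.

Therefore, calculate 100 × (early maximum)/(peak transient current near −30 mV), and export late current separately. Set the early interval from FHF-free wells on this instrument. Starting at 4 ms sacrifices roughly a fifth of the peak at −70 mV, so begin sooner if their tails permit.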